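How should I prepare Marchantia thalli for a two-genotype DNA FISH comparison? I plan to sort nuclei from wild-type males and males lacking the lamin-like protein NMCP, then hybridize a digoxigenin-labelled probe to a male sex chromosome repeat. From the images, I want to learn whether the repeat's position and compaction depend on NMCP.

**Best answer:** Fix both genotypes in just 0.1% formaldehyde before isolating nuclei (125 µL of 16% stock in a final 20 mL), matching time and temperature. Routine fixation hides this repeat's signal in the mutant while wild type works, so your positive control won't warn you. The lower concentration restores detection.

Check that DAPI outlines are intact and wild type keeps its usual pattern, and report the fraction of intact nuclei with signal. If the mutant is still blank, probe chromosome spreads beside a wild-type male before calling it a deletion.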